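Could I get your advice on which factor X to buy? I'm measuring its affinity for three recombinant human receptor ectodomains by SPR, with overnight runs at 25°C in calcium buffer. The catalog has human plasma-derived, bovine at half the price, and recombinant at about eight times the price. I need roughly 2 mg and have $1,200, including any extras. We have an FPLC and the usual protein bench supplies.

Buy the human plasma-derived factor X. It matches your receptors' species and has the fully carboxylated Gla domain needed for calcium-dependent binding. Bovine may bind differently, and recombinant is mainly worthwhile for mutants.

Plasma preparations can carry traces of Xa or thrombin, which could clip your receptors overnight. Yours may not be susceptible, but a clean run on one doesn't clear the stock for the other two. Ask for a single lot with low measured Xa activity, and reserve roughly $250 for inhibitors. If that stretches the budget, buy slightly less protein and use single-cycle kinetics.

1. Treat the stock at about 1 mg/mL with 20 µM each of EGR-chloromethylketone (GGACK) and PPACK for an hour at room temperature, pH 7.4. These irreversibly inhibit Xa and thrombin while sparing the zymogen. For Xa alone, you can use 125 µM GGACK for 30 minutes on ice.
2. Run it over Superdex 200 in HEPES saline to remove aggregates, glycerol and excess inhibitor, allowing for 20 to 30% loss.
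3. Measure A280 (1 mg/mL reads about 1.16) and freeze single-use aliquots at −80°C without calcium.
4. Run in 20 mM HEPES, 150 mM NaCl, 2 mM CaCl2 and 0.005% Tween 20, matching the calcium in your samples. Start with 8 nM to 2 µM FX and try 5 mM EDTA for regeneration, unless you're using nickel capture.

Keep the sample rack chilled if possible, and repeat a middle concentration throughout the first night to check that each surface holds up.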